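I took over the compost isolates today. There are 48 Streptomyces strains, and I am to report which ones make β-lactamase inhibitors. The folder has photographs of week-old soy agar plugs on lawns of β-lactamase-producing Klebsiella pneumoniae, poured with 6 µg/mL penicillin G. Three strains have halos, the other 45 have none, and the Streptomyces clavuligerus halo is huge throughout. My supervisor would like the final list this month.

The natural first move is to repeat the plates and trust any blank that comes up twice. But I would only be repeating the same detection limit. With so little penicillin to destroy, a partly blocked enzyme can probably keep the lawn alive. That huge control halo tells me only that I can see a strong producer.

I'll regrow everything and cut plugs on days 7–8, plus earlier and later if I can, because activity may be brief. Each strain goes onto matched plates at 0, 6 and 60 µg/mL. That means 0, 10 and 100 µL of 60 mg/mL stock per 100 mL of agar. Before reading them, I need an unbroken lawn at 60 and no halo around sterile plugs.

Halos on both penicillin plates alone will mark candidates, and a halo only at 60 will suggest a weaker or scarcer inhibitor. Clearing at zero means an antibiotic, possibly hiding an inhibitor. I'll confirm candidates by testing methanol extracts for inhibition of nitrocefin hydrolysis, against a solvent control.

I can't predict whether any of the 45 will change, as support for the higher dose is narrow. Remaining blanks go down as "not detected," with medium, age and doses.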